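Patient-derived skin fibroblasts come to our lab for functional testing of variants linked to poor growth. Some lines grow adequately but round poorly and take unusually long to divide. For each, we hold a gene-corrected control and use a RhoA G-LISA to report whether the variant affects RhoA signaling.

1. Assay G2 and G1/S fractions beside asynchronous cultures, because mixed lysates can hide a change confined to one phase.
2. Start with 9 µM RO-3306 for 16–20 hours for G2, and a double 2 mM thymidine block for G1/S. Check DNA content and viability, since lines respond differently.
3. Lyse on ice straight from the block, before cells change phase.
4. Compare patient and corrected cells within each condition at equal protein. Report every condition, because G2 is not proven to be the affected phase in fibroblasts.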